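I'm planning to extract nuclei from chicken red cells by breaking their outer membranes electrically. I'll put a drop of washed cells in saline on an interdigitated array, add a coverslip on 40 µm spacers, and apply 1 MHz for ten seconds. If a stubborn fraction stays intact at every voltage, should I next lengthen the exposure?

Nothing in that chamber stops the cells from ending up wherever the field sends them. If an uneven force steers its targets to where it is feeblest, extra time mostly keeps them there. Mammalian red cells in these conditions are steered onto the electrode centres by negative dielectrophoresis, and survive voltages that lyse all of them in flow. I suspect yours would be too, so waiting longer could just cook your nuclei.

See whether the intact cells form stripes along the centres. Then replace the coverslip with an equally shallow channel and pump at 1–2 mm/s. Starting from your highest voltage, compare intact cells entering and leaving after several transit times, distinguishing them from free nuclei. If none leave or pile up inside, reduce by 1 V at a time until some get through. Keep the outlet cool, and find that limit afresh for each speed.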